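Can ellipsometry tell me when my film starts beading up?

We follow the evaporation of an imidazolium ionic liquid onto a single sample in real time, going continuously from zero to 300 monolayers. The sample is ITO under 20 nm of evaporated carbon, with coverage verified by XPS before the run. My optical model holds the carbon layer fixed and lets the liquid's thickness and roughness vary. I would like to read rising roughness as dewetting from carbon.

You can do that only over doses where the carbon stays put. The liquid can lift or open such a coating by roughly 100–200 monolayers, despite perfect initial coverage, and your model would assign that change to the liquid. The limit is approximate, so stop fresh samples at 25, 50, 100, 150, and 200 monolayers. Examine gaps and pinholes by high-magnification SEM for ITO grains and withdrawn carbon, and confirm with AFM step heights near 20 nm. Interpret your trace only up to the highest dose that leaves the coating intact.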